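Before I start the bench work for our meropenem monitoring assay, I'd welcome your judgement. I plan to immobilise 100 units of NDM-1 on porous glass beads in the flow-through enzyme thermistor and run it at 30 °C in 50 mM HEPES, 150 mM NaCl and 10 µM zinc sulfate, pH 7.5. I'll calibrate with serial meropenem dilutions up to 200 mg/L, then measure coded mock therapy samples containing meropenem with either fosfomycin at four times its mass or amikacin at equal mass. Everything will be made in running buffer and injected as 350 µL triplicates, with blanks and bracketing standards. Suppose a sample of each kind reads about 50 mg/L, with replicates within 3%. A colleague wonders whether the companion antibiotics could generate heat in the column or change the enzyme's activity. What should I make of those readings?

The thermistor responds to any heat released in the column, so the useful question is what these samples would give with no meropenem in them. At 50 mg/L, meropenem is about 0.13 mM, alongside roughly 1.4 mM fosfomycin or 0.085 mM amikacin. Neither companion has a beta-lactam ring, and NDM-1 is not expected to open fosfomycin's epoxide or modify amikacin. That leaves heats of dilution, protonation and adsorption. To add 10% to the signal, fosfomycin would need to release roughly 1% as much heat per mole as meropenem hydrolysis does. That sounds small, but it is already dissolved and dilute, in the same 50 mM buffer as the carrier, so there is very little to drive it. Cationic amikacin could stick to glass, but 150 mM salt weakens that, and reversible binding gives back its heat on release. I'd expect either drug alone to look much like a blank.

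Could they hide signal by inhibiting the enzyme? Fosfomycin's phosphonate can bind zinc, but weakly compared with the active site, and each brief pulse is followed by zinc-containing buffer. Amikacin is not a recognised NDM-1 inhibitor at this concentration. You also have a large reserve. Each injection holds about 46 nmol of meropenem, arriving at roughly 0.1 µmol/min at typical flow rates, against a nominal capacity of 100 µmol/min. Even with heavy immobilisation losses and slower turnover of meropenem, conversion should be essentially complete, so modest inhibition or activation would barely change the heat. Your bracketing standards would reveal any lasting loss.

I'd take both readings as about 50 mg/L meropenem, with no meaningful interference expected from either companion at these ratios. The 3% agreement shows precision, and breaking the codes will confirm accuracy. One injection of each companion alone would document the point for your colleague, but the plan is sound as it stands for these buffer-based samples.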